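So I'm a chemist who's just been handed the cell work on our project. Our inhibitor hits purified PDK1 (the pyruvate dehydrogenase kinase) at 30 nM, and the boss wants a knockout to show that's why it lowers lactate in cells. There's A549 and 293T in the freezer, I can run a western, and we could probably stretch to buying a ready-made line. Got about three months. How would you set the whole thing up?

I'd make a pooled CRISPR knockout in A549 and ask whether your compound still lowers lactate without PDK1. Pools take about three weeks and avoid clonal differences in metabolism. When ordering anything, check that it's for PDK1 (gene ID 5163), because PDPK1 is also sold under that name.

Spend the first two weeks on the assay, with a colleague teaching you sterile technique. Test for mycoplasma and confirm PDK1 by western. Blot its relatives PDK2, PDK3 and PDK4 too, with positive-control lysates, to see which could cover for it. Expression may differ between stocks, so check your own. Run a dose response from about 3 nM to 30 µM at constant DMSO. Measure lactate with a kit after 6 to 24 hours in fresh medium with dialysed serum, normalised to cell number. Blot phospho-PDHA1 Ser232, the site most specific to PDK1, plus Ser293 and total PDHA1. If the response is weak, try 1% oxygen, which induces PDK1, or use 293T if it responds better.

Once you've seen the PDK1 band, order Cas9 protein, three synthetic guides against early shared coding exons and an AAVS1 control guide. Deliver each separately by electroporation with the supplier's A549 settings, or with CRISPRMAX. After a week, check by western and Sanger sequencing with ICE analysis, and keep two pools with at least 85 to 90% protein loss. Reblot the other PDKs, since a rise or fall could mask or exaggerate the knockout's effect. If editing falls short, repeat the delivery, or allow five more weeks for clones.

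In month two, run the dose response on control and knockout pools three times. If the compound works through PDK1, knockout should largely remove the drug response and, unless another PDK compensates, lower lactate. If the drug still works, suspect PDK2, PDK3, PDK4 or an unrelated target, and test the other isoforms biochemically. Include 5 to 20 mM dichloroacetate, a general PDK inhibitor, to see whether lactate can still fall. Use month three to restore PDK1 with guide-resistant cDNA, which should restore the response.

Buying is better if nobody nearby does CRISPR and a validated line is in stock with its matched parental. Custom orders could consume your three months, and a single clone makes that rescue essential.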